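Handling is itself a stimulus, and cells may answer it before an experiment begins. Muscle precursors that are detached and mixed with a DNA-carrying polymer often remain round and form few fibres, possibly from stress. An observer could blame the cells for developing poorly, although they do better when treated while attached.

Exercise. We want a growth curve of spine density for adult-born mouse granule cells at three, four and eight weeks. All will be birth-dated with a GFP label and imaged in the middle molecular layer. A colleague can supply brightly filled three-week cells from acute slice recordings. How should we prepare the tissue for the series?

Solution. The donated cells, like the suspended precursors, will be manipulated alive, so their response could masquerade as immaturity. Combined with perfusion-fixed older cells, they would probably depress the first point and exaggerate subsequent growth.

Although slicing adds spines in CA1, young granule cells that are sliced, patched and filled can show about 45% fewer than perfused ones, despite their brightness. Retraction is suspected but unproven. Perfusion-fix all three ages, with comparable marker brightness, and leave the donated cells off the curve. They remain useful for treatment ratios at one age, where the loss seems roughly proportional. Do not assume that it cancels across ages, because its size in mature cells is unknown.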